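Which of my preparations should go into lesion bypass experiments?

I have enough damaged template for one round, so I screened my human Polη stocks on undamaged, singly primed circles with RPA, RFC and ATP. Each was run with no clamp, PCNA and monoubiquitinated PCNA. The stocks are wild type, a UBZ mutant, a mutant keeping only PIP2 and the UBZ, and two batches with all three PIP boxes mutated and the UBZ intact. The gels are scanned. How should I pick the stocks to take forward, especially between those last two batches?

Choose a triple mutant batch that has normal activity alone and extends less with either clamp. If you pick whichever looks most indifferent to PCNA, or best rescued by ubiquitin, you could discard the good batch and spend your template on a contaminated one.

Loading a clamp apparently makes the primer end harder to reach. PIP1 and PIP3, near the catalytic domain, overcome this obstacle. The UBZ gives stimulation only if at least one PIP box remains.

1. Write down predictions relative to each protein without clamp. Wild type should rise with PCNA and rise further with Ub-PCNA. The UBZ mutant should rise with PCNA and gain nothing more from ubiquitin. Your PIP2 protein should fall with PCNA and rise slightly with Ub-PCNA. The triple mutant should fall with both.

2. Check that your conditions were near 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC, 20 nM PCNA trimer, 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. Other protein ratios may change the inhibition. The no-clamp signal must be strong enough to show a drop.

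3. Choose one product length. In each lane, divide the signal beyond that length by the total primer signal. Divide each clamp lane's fraction by the same stock's no-clamp fraction.

4. Judge catalytic activity by comparing the no-clamp lane with a reference preparation, and confirm loading from wild-type stimulation with the same reagents.

5. Take forward a triple mutant with normal basal activity and both ratios below one. If its lanes are equal, check clamp loading and signal saturation. If it is stimulated, suspect a swapped tube or contaminating polymerase. Leaving out RFC tests whether a decrease depends on loading.

The obstruction is inferred, and the evidence is limited and qualitative, so set numerical limits from replicates of verified stocks.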